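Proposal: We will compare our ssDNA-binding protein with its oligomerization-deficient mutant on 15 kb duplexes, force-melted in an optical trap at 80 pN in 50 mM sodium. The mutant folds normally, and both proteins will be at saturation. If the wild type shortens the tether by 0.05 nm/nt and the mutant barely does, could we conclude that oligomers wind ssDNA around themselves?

Review: Most readers would suspect a dead mutant, but yours is folded and will be fully bound.

Consider instead that you are adding a potential connector to a structure with one tight member and one loose one. Joining such members spreads the stress and lets the structure draw back.

Here the loose member is the melted complement. Oligomers might span the two strands where monomers cannot, giving exactly your contrast. You would then mistake a loss of bridging for a loss of winding.

Indeed, your figure is what two uncompacted strands should give by sharing 80 pN: about 0.60 nm/nt for one alone, minus 0.55 for each at 40 pN. Coupling would be the probable reading, although unobserved. Put that calculation in the proposal, and test both proteins on an exonuclease-generated single strand, at 80 pN and several lower forces in the same buffer. Argue for winding only if a difference between them persists there.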